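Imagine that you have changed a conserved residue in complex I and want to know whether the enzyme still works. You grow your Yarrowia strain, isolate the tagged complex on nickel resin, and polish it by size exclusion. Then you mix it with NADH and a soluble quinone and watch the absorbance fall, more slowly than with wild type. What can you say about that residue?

You can say very little so far, because the absorbance does not tell you which protein consumed the NADH. This yeast also makes NDH2, an alternative dehydrogenase that sometimes rides along through both columns. It can supply your mutant's entire signal. Add piericidin and NDH2 keeps going, so now you think you have discovered resistance as well.

The remedy is to offer a substrate that only complex I uses appreciably, and that substrate is deamino-NADH. Use it even when your protein looks pure. Supply 200 µM with 200 µM decylubiquinone, follow A340 minus A380, and measure with and without 1 µM piericidin A. Keep NADH alongside as a diagnostic, since uninhibitable activity unique to NADH betrays the contaminant.

Next, compare your mutant with inhibited wild type. If their deamino-NADH rates match, and piericidin changes nothing in the mutant, you are looking at background. Please do not normalize it. In membranes holding a quarter of the usual complex I, you would quadruple that background and call it catalysis. Establish activity first, and report content separately.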